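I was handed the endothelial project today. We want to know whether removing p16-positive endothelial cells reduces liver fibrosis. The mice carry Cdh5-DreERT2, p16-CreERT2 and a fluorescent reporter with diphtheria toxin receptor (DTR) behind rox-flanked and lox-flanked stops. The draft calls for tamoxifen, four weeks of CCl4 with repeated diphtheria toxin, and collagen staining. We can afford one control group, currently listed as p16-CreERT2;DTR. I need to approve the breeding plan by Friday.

A hasty comparison with that control could understate the benefit of ablation, or show harm where ablation does nothing. Cdh5-DreERT2 removes its stop across the endothelium, leaving a whole lineage protected by one cassette. Slight read-through could let repeated toxin injure those cells and add scar. The drafted control has no Dre and would escape, so I would wrongly attribute that scar to losing p16-positive cells.

First, I should consider each driver alone. Off-target killing is roughly population size × fraction recombined × probability of lethal leak. I have no leak measurements, but endothelial cells should greatly outnumber p16-positive cells, so I suspect them first.

That settles the most important decision. With more money I would include both single-driver DTR groups and a group with both drivers but no DTR. With one group, I want Cdh5-DreERT2;DTR littermates lacking p16-CreERT2. They must get exactly the same tamoxifen, toxin and CCl4, since omitting either of the first two would conceal the damage.

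Before that cohort, I will pilot the full schedule in this genotype without CCl4, with and without toxin, and measure ALT, cell death and collagen. Dark reporter images will not reassure me, because very little DTR can sensitize a cell. The evidence for this problem is slim and comes from a hepatocyte driver, and read-through is unproven, so I need to see how our line behaves.

I will then choose the shortest course that depletes the target with little background injury. Going beyond four weeks means revalidating, and background approaching our expected effect means changing systems.

At harvest, I will score collagen overall and by zone. CCl4 mainly damages zone 3, so periportal or midlobular scar that also appears in the toxin-treated pilot would suggest an artifact. Finally, I will report that our control leaves the p16 knock-in and Cre activity unmatched.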